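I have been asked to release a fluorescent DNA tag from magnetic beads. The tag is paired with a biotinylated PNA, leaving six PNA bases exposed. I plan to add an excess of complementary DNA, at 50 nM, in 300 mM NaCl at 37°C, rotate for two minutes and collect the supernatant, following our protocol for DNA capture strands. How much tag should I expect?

My timing comes from one material and is being applied to another, although it depends on how that material holds its partner. An inherited number carries the habits of its source, so a faster source will make me too hopeful. Gene delivery has this problem with the baboon envelope BaEV: doses set on ordinary human cells mostly reflect the better of its two receptors, and greatly overpredict delivery to cells carrying only the poorer one.

Here, two minutes assumes the speed of DNA, but my tag must be peeled off PNA. I suspect I would recover only a small fraction and blame poor bead loading.

In solution at this salt and temperature, DNA displaces DNA from PNA slowly, probably in part because those pairs are hard to break. The rate keeps rising past the usual six-base plateau, and even a ten-base toehold only approaches 10⁵ M⁻¹s⁻¹. I will order the ten-base version and allow roughly 8–26 minutes for 90% release. Beads may shift that, so I will sample supernatants over at least an hour, compare them with a heat-eluted aliquot, and set the incubation from that curve.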